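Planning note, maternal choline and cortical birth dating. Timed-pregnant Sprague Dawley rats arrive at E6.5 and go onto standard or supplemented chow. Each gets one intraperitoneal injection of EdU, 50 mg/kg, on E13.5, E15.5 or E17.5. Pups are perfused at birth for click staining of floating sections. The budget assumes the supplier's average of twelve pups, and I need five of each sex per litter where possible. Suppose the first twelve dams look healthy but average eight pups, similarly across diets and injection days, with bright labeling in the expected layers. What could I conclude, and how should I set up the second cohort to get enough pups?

Eight pups on both diets would give no sign that choline reduces litter size, and bright labeling in the expected layers would show that EdU reached the surviving fetuses. Neither observation explains the shortfall. The supplier's twelve probably describes dams that were neither shipped around implantation nor injected, and that may differ in parity. Every one of yours experiences both transport and EdU, so comparisons among your groups cannot reveal a shared effect of either.

Transport or an optimistic supplier average could account for the gap, in which case ordering more dams would suffice. But EdU can damage DNA and kill dividing cells, and a dam can look healthy while resorbing fetuses. Similar litters across injection days make this less likely, since sensitivity should vary with stage, but do not exclude it. The risk matters because a dose that kills some fetuses could also alter labeled neuron numbers in the survivors, however bright the staining. Simply enlarging the order would then reproduce a biased measurement.

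The first cohort can help separate these explanations without extra animals. Implantation sites remain visible in the uterus after delivery, and their number is fixed well before any injection. About eight or nine sites for eight pups would mean the litters were small from the outset. About twelve would mean later losses, leaving EdU under suspicion alongside early resorption and cannibalism at birth. Either way, eight pups cannot supply five of each sex, and even twelve do so only about 60% of the time.

Count implantation sites in those dams when the pups are perfused, before placing the second order. If sites roughly match pups, keep the protocol, order about half again as many dams, and accept three or four per sex, treating the litter as the experimental unit. If sites clearly exceed pups, first compare saline, a lower EdU dose and 50 mg/kg in one small shipment. Adopt the lower dose if it restores litters and labels adequately, and order more dams if saline litters are equally small.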